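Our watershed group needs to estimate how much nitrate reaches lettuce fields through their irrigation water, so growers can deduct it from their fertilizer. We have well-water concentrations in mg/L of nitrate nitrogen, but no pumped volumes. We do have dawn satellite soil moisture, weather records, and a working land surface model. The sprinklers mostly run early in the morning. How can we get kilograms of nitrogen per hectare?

**Best answer:** Nitrogen delivered in kg/ha equals 0.01 × concentration in mg/L × irrigation in mm. Any percentage error in water therefore passes straight into your fertilizer credit.

You can infer the water from moisture, provided the model irrigates when the farms do. Short applications can hold modeled soil wetter overall than the same volume supplied nonstop, with evaporation the suspected cause. An offset of only 0.01 cm³/cm³ can alter inferred irrigation by a fifth or more. Assume nonstop delivery and you might credit about one and a half times the nitrogen delivered, leaving the lettuce underfed.

Begin by simulating identical totals on each credible schedule and comparing mean dawn moisture. Perturb the total to find S = Δmoisture/Δirrigation. The likely water error is (moisture with true timing − moisture with assumed timing)/S, which you can convert to nitrogen.

Then obtain the actual watering days and hours for your simulations. Failing that, carry several schedules through to a range of credits. Compare model and satellite over similar unirrigated ground to detect offsets, but avoid rescaling to an unirrigated model's climatology, which strips out the signal.

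Split the season into windows of 16–24 days, as starting wetness tends to control fits shorter than about 10. Draw some 100 amounts for each. Keep their range from extending far more above the likely truth than below, or noise will push estimates up, particularly in wet weather.

Give each run the weight exp(−Σ(observed − simulated)²/(2σ²)), where the sum covers the window and σ is the standard deviation of observation error. Normalize, take the weighted mean input, and deduct measured precipitation. Resample the states, continue, and add up the nitrogen across windows.

Labs disagree on how general the timing effect is, so test it before advising anyone. Recover simulated known totals using both correct and wrong schedules, tune the window, and examine seasonal bias. Near-perfect weekly correlation cannot validate a credit.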